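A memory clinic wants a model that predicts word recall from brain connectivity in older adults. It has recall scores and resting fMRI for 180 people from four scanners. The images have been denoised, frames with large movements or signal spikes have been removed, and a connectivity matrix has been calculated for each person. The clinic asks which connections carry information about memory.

Each matrix arises from whatever frames survive cleaning, so a restless patient contributes a shorter, more broken series. Write a measured connection as c = t + b + e, where t is its true strength, b is leftover artefact and e is sampling error. Losing frames widens e and may accompany a larger b.

For recall y, cov(c, y) = cov(t, y) + cov(b, y), assuming e is unrelated to recall. If forgetful patients lose more frames, the model could learn from b. Mean displacement over surviving frames cannot rule this out, since it excludes the very frames that were lost.

Hence, before fitting, correlate every connection within each scanner with three quantities: that mean, the number of frames removed and the fraction kept. Permute each quantity across people, then integrate the lower of the observed and permuted correlation densities. Seek more than 0.95 every time. If one falls short, revise denoising or exclusions and recompute all three.

Passing does not establish that recall predictions are unbiased, so also check whether frame loss itself predicts recall.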